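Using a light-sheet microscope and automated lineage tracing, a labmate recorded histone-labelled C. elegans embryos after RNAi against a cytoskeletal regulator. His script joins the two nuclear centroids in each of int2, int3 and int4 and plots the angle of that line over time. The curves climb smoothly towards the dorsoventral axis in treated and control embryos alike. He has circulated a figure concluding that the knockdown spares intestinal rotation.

Every point on these curves comes from a nucleus, and no channel shows a cell edge. Nuclei can move dorsally and ventrally within cells that remain left and right. Even flawless tracking could therefore draw a convincing rotation curve for a stationary ring. How often that happens after this knockdown is unknown.

He should repeat the recordings with contrasting intestinal and general membrane labels, taking volumes about eight minutes apart from before 340 minutes until about 395–440 minutes. In transverse views, he should set the midline by the ventral neurons and the hypodermis between the dorsal muscle quadrants, then trace both interfaces of each cell pair.

The script should report rotation only when both interfaces circle the gut in the same direction and the cells finish dorsal and ventral. Interfaces that linger at the midline mean failure, whatever the centroids do. Tracking remains useful for direction, since the original right cell should pass dorsally. Before redrawing the figure, he should test the analysis on stage-matched wild type and on unc-40, where int3 and int4 almost never turn.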